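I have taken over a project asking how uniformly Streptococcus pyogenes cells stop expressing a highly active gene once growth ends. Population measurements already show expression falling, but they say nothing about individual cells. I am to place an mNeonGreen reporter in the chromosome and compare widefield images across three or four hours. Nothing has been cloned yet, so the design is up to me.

Each cell's glow reflects protein made earlier minus whatever has been diluted or destroyed, so seeing shutdown requires turnover that still leaves something visible. In S. pyogenes, the familiar ASV degradation tag leaves single-copy mNeonGreen barely detectable. I will instead use the species' full ssrA tag with the LDD ending, which is often assumed stable but here stays visible and falls by about half in three hours without synthesis. Since that rests on little evidence, I will check visibility against promoterless cells and measure fading after blocking translation.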